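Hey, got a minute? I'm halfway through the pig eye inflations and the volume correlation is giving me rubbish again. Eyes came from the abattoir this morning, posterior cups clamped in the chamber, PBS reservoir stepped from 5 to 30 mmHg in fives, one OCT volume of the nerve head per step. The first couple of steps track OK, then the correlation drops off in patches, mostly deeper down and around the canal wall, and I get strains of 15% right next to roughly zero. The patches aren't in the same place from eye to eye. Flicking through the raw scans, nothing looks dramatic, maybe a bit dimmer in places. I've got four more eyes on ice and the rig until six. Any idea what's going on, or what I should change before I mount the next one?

My best bet is speckle decorrelation as deformation builds, hitting the dim, deep tissue first. If you're correlating everything against 5 mmHg, rerun one eye between consecutive steps, removing bulk displacement first. If that rescues it, accumulate those displacements.

Before mounting another, take two volumes at 30 mmHg without touching anything. Poor correlation there means creep, leaks, vibration or weak signal. Check the clamp and bubbles, then compare again after ten minutes, since improvement points to creep.

For the next eye, precondition with three cycles, use 2.5 mmHg steps and wait about five minutes at each, longer if it's still moving. Keep it under a constant PBS depth and restore focus and depth position as it bulges. Mask poorly correlated patches, because that 15% is probably mistracking.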